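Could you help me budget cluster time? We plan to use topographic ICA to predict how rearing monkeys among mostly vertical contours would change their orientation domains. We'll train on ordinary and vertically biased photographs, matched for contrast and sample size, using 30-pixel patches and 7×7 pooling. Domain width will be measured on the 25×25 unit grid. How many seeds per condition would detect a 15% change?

Unequal training input would be the usual objection, but you have matched contrast and sample size.

Before counting seeds, look at your ruler. You are measuring distance along an arrangement that the algorithm invents, and reading it as distance across a map of the world. When an arrangement keeps only short-range order, patches that lie far apart on it can land on top of one another in the world, and their boundaries mean nothing there.

A monkey's cortex is smoothly retinotopic, so its domains should correspond to regions of the visual field. Your grid is retinotopic only locally, and standard topographic ICA generally mixes orientations in the image despite tidy grid domains. More seeds could give you a precise rearing effect on something with no counterpart in the animal.

So first run a pilot in each condition, and look for domains in visual space. Drop Gabor fits whose mean absolute error exceeds 12.5% of the filter's range, and plot the rest, unsmoothed, at their fitted centers. Use four, five and six orientation classes. Put each class's M centers into B equal bins, with B near M, and calculate D = Σ p log(pB), where p is a bin's share. Rank it against 10,000 uniform random sets of M points. If D is ordinary or low, you have no detectable domains to size. If it is high, and also exceeds what shuffling orientations among the centers gives, measure width in visual space and calculate your replicates from its variance between seeds.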